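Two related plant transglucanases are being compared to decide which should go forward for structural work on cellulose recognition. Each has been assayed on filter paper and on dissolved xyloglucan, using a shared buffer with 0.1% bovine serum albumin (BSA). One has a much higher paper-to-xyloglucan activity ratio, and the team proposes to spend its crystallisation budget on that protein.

Let C be unhindered paper activity, S soluble activity, and f the fraction of C remaining when enzyme sticks to fibres. The measured ratio is fC/S, so differing f values could reverse the ranking. At 0.1% BSA, f may be small, while roughly 3% can raise it and barely alter S. Therefore, titrate each enzyme on both donors across 0–10% BSA and compare plateau ratios. Because this model is provisional, also measure activity eluted from paper divided by that of a matched paper-free control. This recovery should climb with BSA.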